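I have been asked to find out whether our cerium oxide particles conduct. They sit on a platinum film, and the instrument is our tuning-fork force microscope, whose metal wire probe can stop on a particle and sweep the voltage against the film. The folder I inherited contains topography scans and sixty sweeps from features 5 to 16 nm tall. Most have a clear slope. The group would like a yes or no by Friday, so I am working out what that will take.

Above all, I need to find the height at which this instrument can tell a known insulator from a known conductor. My instinct is that tunnelling dies within a nanometre or two, so these slopes must belong to the oxide. But leakage can imitate conduction up to about 20 nm, even in dry samples with repeatable curves. Its mechanism is uncertain and labs disagree, with some seeing almost nothing through 2–6 nm. I have to check ours.

1. I will deposit vaterite and gold particles on the same platinum, spanning the sample's heights. Everything gets vacuum-dried overnight and measured in a dry atmosphere, with one probe type and fixed settings.

2. I will take about 100 sweeps on bare platinum to see the highest conductance we can measure.

3. I will locate particles without contact, lift the probe between points, and log h = z(tip in contact) − z(substrate) for every sweep. Diameter could badly overstate that gap.

4. I will fit G = dI/dV near zero bias and plot G against h for all three materials.

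5. My cutoff will be the height above which vaterite sinks into the noise while gold stays high. Only oxide points beyond it count. If vaterite still conducts at large heights, I will look for water or contamination.

6. If my particles are too low, I will prepare thicker, continuous oxide, with references to match. I must check its topography, since poor contacts in loose heaps can make a conductor look insulating.

With only the inherited folder, Friday's answer is that current was observed but could not be distinguished from probe–substrate leakage, leaving the question open. Conduction in thick pieces would support, without proving, conduction in single particles. None of this will give me an absolute conductivity, the charge carriers, or a cutoff for lateral electrodes on an insulator.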